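**Handout: What a total leaves out**

If a worm's overall bending stays steady when a neuron becomes active, a quick reader decides that the neuron has nothing to do with posture. But the worm may be making stronger travelling waves and weaker turns. Measuring those movements separately exposes the exchange.

In genetics, variants that disrupt a regulatory protein's DNA binding sites may matter in only one cell type. Search all of a tissue's accessible DNA together, and unrelated variants drown the pattern. Whether by opposition or dilution, pooling has concealed a real effect.

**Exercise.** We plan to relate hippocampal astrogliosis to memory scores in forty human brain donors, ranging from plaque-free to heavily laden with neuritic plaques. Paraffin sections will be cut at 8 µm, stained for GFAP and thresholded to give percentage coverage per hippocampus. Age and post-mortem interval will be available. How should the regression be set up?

**Solution.** Begin with the predictor, which lumps together tissue near lesions and tissue far from them. A composite can stay level while one ingredient changes sharply, and adjusting for age won't separate the ingredients.

Astrocytes around plaques are the counterpart of the one affected cell type. Distant astrocytes dilute their signal, and any GFAP loss there would offset it, as weaker turns offset stronger waves. The slope could flatten, suggesting that astrogliosis is unrelated to memory.

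In plaque-bearing mice, whole-hippocampus coverage can even be lower than in wildtypes despite focal astrogliosis. Laboratories disagree about this, and its extension to humans needs testing. Derive clustered coverage by size-filtering the same mask. The mouse cutoff of 1400 µm² belongs to 40 µm sections, so choose your own on pilot images, blind to memory scores, keeping clusters and excluding most individual cells. Fit clustered and total coverage separately in each subregion, adjusting for age and post-mortem interval. Correct for multiple comparisons, and report both slopes, whose signs may differ.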